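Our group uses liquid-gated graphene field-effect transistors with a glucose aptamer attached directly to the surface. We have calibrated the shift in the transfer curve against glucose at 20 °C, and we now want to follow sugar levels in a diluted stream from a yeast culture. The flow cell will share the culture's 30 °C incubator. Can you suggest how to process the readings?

Glucose carries no charge, so your graphene mainly senses the DNA backbone moving upon binding. Ten degrees of warming could change the initial fold enough to cancel or reverse that movement without preventing binding. Subtracting a fresh baseline would miss this.

The evidence comes from hydrogel transistors, so check your own device. Run standards in diluted medium at 20, 25, 30 and 35 °C, with a nonbinding strand for comparison. Preserve each shift's sign, and convert readings using only the 30 °C curve. If it is flat, change the aptamer or the flow cell's temperature and recalibrate.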